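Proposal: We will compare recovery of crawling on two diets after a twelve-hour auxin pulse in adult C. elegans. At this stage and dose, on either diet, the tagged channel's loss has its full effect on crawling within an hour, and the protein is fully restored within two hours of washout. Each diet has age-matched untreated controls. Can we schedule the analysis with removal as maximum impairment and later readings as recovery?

Review: Diet could alter speed by itself, but the separate controls handle that. Anchoring recovery at removal is the step I checked, because a downstream function can lag protein loss, possibly on leftover supplies, while depletion continues after treatment. With kinesin-1, this lets swimming fail during washout even as crawling improves.

That requires a response still unfinished at removal and a protein that stays low. Your crawling defect is complete some eleven hours before the pulse ends, and the channel returns promptly, so these are the conditions in which the conventional design works.

Go ahead with removal as the baseline. Express each later reading relative to its own diet's control, fit the recovery curves, and compare half-times across independent batches.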